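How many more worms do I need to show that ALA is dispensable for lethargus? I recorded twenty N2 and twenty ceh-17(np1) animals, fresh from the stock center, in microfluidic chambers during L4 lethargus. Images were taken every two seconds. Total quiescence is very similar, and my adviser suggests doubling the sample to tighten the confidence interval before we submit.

Best answer: Spend that time on crosses. Your stock also contains the X-linked nonsense allele fln-2(ot611), and its background hides a real loss of quiescence. A larger sample will narrow the interval around the same misleading value.

Check fln-2 by allele-specific PCR in the mutant, your N2 and the males you will use. Backcross to verified N2 and recover np1 homozygotes without ot611. Record them alongside N2 and the original stock. You should expect shorter sleep bouts and longer motion bouts within a lethargus of unchanged length. Don't declare fln-2 the suppressor unless you reintroduce it alone, since the crosses remove other variants too.

Meanwhile, return to your existing frames. Call change below 1% of body size quiescence, count quiescent runs over six seconds as sleep, and treat the rest as motion. Validate those thresholds with paralyzed worms and awake larvae. Then fit this model:

sleep duration ~ preceding motion duration * genotype + (1 | worm)

The interaction tests whether sleep lengthens normally after activity, a response impaired in both stock and outcrossed mutants.

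Any claim about ALA itself also needs cell-specific manipulation, because SIA neurons express ceh-17 too.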